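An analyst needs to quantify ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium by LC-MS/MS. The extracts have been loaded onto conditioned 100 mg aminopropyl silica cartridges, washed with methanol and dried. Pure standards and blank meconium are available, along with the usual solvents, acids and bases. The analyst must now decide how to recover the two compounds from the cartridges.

**Question 1. Which eluent should come first, and why?**

Use 1 mL of fresh 5:95 ammonium hydroxide (25% stock)/acetonitrile. It releases EtS while EtG and meconium impurities remain bound, possibly through hydrophilic interactions. Ammonia in methanol looks equally sensible from pKa values, but releases both analytes along with substantial interferences.

**Question 2. How is EtG then separated from the impurities?**

Raise the acid concentration in two stages. After the ammonia step, 1 mL of 1% formic acid in methanol removes impurities and leaves EtG behind. Follow with 1 mL methanol, discard both washes and dry for 3 minutes. Collect EtG in 1 mL of 3% formic acid in methanol, and evaporate it apart from the EtS fraction. Going straight to 5% acid would release EtG and impurities together.

**Question 3. How can the analyst confirm that this works?**

Spike blank meconium and assay every fraction, since pure standards cannot reveal matrix interferences. The evidence for cleaner extracts is qualitative, and sorbent brands may differ. If the acid wash contains EtG, make it weaker or smaller.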